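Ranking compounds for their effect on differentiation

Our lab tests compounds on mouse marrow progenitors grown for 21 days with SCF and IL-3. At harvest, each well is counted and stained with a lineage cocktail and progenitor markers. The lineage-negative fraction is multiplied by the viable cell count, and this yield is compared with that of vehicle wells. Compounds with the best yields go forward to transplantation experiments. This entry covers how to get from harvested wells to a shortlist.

1. Add FcεRIα in its own channel. Mast cells abound by day 21 and can resemble c-Kit-positive, Sca-1-positive progenitors.
2. For every treatment, prepare a full stain, a fluorescence-minus-one (FMO) tube, and a complete panel with lineage antibodies exchanged for isotype controls of matching fluorochrome and concentration. Mast cells take up antibodies nonspecifically, which the FMO cannot show.
3. Block all three with Fc block and heparin, because Fc block alone may fail. Pick the lowest heparin dose that brings isotype staining near the FMO without weakening fresh marrow positives.
4. Draw the boundary above the isotype tube's dim cells. FMO gating loses roughly the mast cell fraction times the share crossing the gate, so compounds that alter mast cell numbers would carry different errors.
5. Keep one isotype tube without heparin. The supporting evidence is qualitative, so verify that heparin reduces dim FcεRIα-positive events.
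6. Calculate lineage-negative yields separately for FcεRIα-positive and FcεRIα-negative cells. Rank on the latter, which include the progenitors, so that mast cell growth earns no place on the shortlist.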